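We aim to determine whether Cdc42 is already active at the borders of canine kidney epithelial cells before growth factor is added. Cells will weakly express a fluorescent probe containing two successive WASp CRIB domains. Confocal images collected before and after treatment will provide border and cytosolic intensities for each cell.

Calling bright borders basal Cdc42 activity could mistake probe behavior for biology. Directly paired WASp CRIBs can localize to resting membranes despite weak expression. Evidence is qualitative and covers one construct, so we will check these cells.

We will compare a single-domain fusion with CRIB–fluorescent protein–CRIB and dimericTomato–CRIB, which partly prevent prelocalization and relocate better. Designs showing strong resting rims relative to free fluorescent protein will be rejected. Among the remainder, we will select the greatest background-corrected cytosolic depletion, 100 × (1 − after/before), upon Cdc42 activation.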